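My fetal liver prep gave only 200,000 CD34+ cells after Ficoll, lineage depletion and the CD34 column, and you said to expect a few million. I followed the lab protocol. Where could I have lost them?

My best bet is the magnetic steps, either the CD34 column or the lineage depletion, although I can't be sure without intermediate counts. A few million is reasonable for a good second-trimester liver, but an early, partial or delayed specimen can give 200,000 with perfect technique, so check its age, size and transit time first.

Columns lose cells when clumps block them or labeling is weak. Scale beads to the total count, typically 100 µL per 100 million cells for Miltenyi CD34 beads, with 30 minutes in the fridge. Filter just before loading, respect the column's capacity, and elute off the magnet with the plunger.

Check whether your depletion cocktail contains CD33 or CD66c. Both are broadly expressed on second-trimester fetal liver CD34+ cells, so either could remove much of your yield even when you follow the protocol. Leave them out unless staining each separately on undepleted cells shows you'd lose very few stem and progenitor cells. Lineage depletion can also trap progenitors among the abundant erythroid cells, and at that step you keep the unbound fraction.

Next comes the Ficoll, where overloading or cold reagents spoil the separation. Dilute generously, spin at room temperature at 400 g for 30 minutes without the brake, and collect the whole interface. Wash in at least three volumes of buffer at 300 to 400 g for 10 minutes, because carried-over Ficoll keeps cells from pelleting.

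If you saw tissue left on the strainer or stringy clumps, suspect dissociation instead. Mince finely and use about 1 mg/mL collagenase with 0.1 mg/mL DNase I for 20 to 30 minutes at 37°C.

If you still have any fractions, including the lineage-bound one, count them and stain for CD34, CD45, CD235a and viability, using a CD34 clone such as 581 that the beads won't block. Compare absolute live CD34+ numbers, since 1% of a large discard could be all your missing cells. Otherwise, sample every step next time and keep everything until the final count.

Cells in the CD34 flow-through can be relabeled and run over a fresh column. If depletion is the culprit, skip it and use two successive CD34 columns. Check the purity of your 200,000 too, as they may be plenty for colony assays or a pilot.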